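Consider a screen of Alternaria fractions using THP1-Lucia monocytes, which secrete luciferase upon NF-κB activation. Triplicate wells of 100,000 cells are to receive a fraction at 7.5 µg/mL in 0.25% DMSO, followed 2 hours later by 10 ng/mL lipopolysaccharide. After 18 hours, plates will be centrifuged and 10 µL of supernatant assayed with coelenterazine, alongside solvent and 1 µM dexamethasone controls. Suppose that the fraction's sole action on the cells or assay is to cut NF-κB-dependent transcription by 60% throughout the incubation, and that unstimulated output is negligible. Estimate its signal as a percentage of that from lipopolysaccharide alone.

The signal begins with NF-κB-driven transcription, which runs at 40% of the control rate. Because the fraction is added before lipopolysaccharide and basal output is negligible, there is no meaningful pool of luciferase made before inhibition starts.

The message is then translated and the enzyme secreted. Dead or damaged cells would make less, and losing about 60% of productive cells could mimic this whole effect. That deserves a viability check in a real screen, but your assumption that transcriptional inhibition is the sole action excludes it here, along with impaired secretion or direct inhibition of luciferase.

Some enzyme will remain inside cells or decay over 18 hours, but the same proportion is lost in both conditions. Centrifugation leaves the secreted enzyme in the supernatant, and each 10 µL sample takes the same share of it. With excess coelenterazine, consistent read timing and an unsaturated detector, light is proportional to that enzyme.

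You should therefore expect about 40% of the signal from lipopolysaccharide alone, using the control matched at 0.25% DMSO.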